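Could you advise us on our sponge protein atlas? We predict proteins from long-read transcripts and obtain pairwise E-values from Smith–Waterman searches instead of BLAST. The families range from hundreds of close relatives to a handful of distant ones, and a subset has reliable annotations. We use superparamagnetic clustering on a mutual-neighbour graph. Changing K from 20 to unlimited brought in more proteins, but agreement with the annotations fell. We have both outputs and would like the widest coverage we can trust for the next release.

Secure the assignments made at small K before you allow more neighbours. Whichever aligner supplies the E-values, a full rerun adds links to families that were already resolved, probably blurring their borders. Those proteins can produce most of the extra errors even though the new arrivals are mostly right, so pruning arrivals may achieve little.

Support for that breakdown is still narrow. Test it on your outputs by scoring shared, gained and lost proteins separately. The overall error change is the shared change plus errors in the gained set, less the former errors in the lost set.

Here is how I would build the release.

1. Remove matches with E above 0.1, and use −1/log10(E) as the distance.
2. Begin with K=2 and 20 spin states. Raise the temperature from almost zero in increments of 0.01 until no clusters survive, running 200 iterations per increment from the preceding state. Join neighbours with spin correlation above 0.5. Verify that smaller increments make little difference.
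3. Across all temperatures, find the terminal clusters, which dissolve without producing two or more subclusters of at least three proteins.
4. Record their memberships as final. From each, retain the protein whose distances to the other members have the lowest sum.
5. Pool these representatives with everything unassigned and repeat at K=6, then 20, 64 and unlimited. Evaluate representatives by their first assignment.
6. After each round, label clusters containing at least four annotated proteins with the annotation held by half or more. Tally true positives (TP), false positives (FP) and false negatives (FN). Compare coverage and (FP+FN)/(TP+FN) against single-K runs, and state sensitivity both including and excluding unclustered proteins as misses.

Stop when the additions fall below your atlas's standard. You may cover several percent more proteins, but accuracy will not necessarily exceed that of a small-K run, and any early misassignment will remain.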